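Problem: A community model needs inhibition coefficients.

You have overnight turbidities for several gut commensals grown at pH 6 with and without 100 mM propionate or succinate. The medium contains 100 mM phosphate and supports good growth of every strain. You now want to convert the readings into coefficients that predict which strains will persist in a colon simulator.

Action: Check that the coefficients survive a change of buffer concentration before using them. Otherwise harmless phosphate can deepen inhibition or make a stimulatory acid look inhibitory, so the model could wrongly eliminate a strain. Regrow each strain with and without each acid at 0, 10, 50 and 100 mM phosphate, matching starting pH. Calculate blank-corrected acid-to-control ratios within each level. Use the weakest buffer holding pH within 0.2–0.3 units if neighboring levels agree. If they disagree, keep separate coefficients and record final pH. Evidence across species is sparse, so check every strain.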